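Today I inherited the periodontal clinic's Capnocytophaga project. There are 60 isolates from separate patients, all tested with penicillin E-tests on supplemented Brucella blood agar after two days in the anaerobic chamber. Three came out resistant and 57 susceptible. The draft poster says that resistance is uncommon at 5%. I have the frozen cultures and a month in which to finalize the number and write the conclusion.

Penicillin strips tend to read below agar dilution for anaerobically grown Capnocytophaga, so some of my 57 may be resistant. Losing half or more of the resistance is plausible. The direction is better established than the amount, which means only retesting can give me a number.

Confirming just the three would find none of the missed isolates, so I will run all 60 by agar dilution. I need Brucella agar with 5% sheep blood, hemin and vitamin K, carrying twofold penicillin steps around the breakpoint. Each spot gets about 100,000 colony-forming units, with reference strains alongside. I will read at 48 hours of anaerobic incubation, waiting longer only if the drug-free plates grow poorly.

Using one breakpoint for both methods, I want at least 90% of MICs within one dilution and at least 90% of categories matching. False-susceptible results should be at most 3% of the isolates resistant by agar dilution. Dividing by all 60 would flatter the strips.

The poster will carry the agar dilution rate, and "uncommon" comes out until I have it.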